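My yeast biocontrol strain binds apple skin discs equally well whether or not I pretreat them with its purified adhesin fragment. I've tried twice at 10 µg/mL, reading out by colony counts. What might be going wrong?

Most likely, any adhesin-specific binding is hidden by yeast sticking elsewhere, especially to the cut flesh. I'd work through these possibilities.

1. Cut edges may dominate the count. Expose only the cuticle by clamping an O-ring or small cylinder onto intact skin, wash consistently, and recover cells from that area alone.

2. The fragment may not cover enough sites, and 10 µg/mL is only one modest dose. Try 10, 50 and 200 µg/mL for an hour, and leave it present when you add the yeast so it isn't rinsed away. Include buffer and matched BSA controls, since protein coats wax nonspecifically.

3. The assay may have plateaued. Try tenfold fewer yeast and 15 to 30 minutes of attachment, and disperse clumps before plating.

4. The fragment may be inactive, particularly if it was made in E. coli and needs disulfides or glycosylation. Check that it binds skin using an antibody to its tag, and consider a longer or yeast-expressed version if it doesn't.

5. If the adhesin self-associates, as some flocculins do, bound fragment might cover skin sites but capture yeast itself, leaving counts unchanged. This is speculative, but extra clumps on treated discs would suggest it. In that case, block with a different protein that binds the same ligand, if you have one.

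The quickest first check is to stain washed discs, treated and untreated, with calcofluor white and see where the yeast sit and whether they clump, then run the dose series on cuticle alone. If the fragment binds but neither competes nor causes clumping, other adhesins or hydrophobic attachment may be sufficient. A deletion mutant, or expressing the adhesin in nonadherent Saccharomyces, would then test its role more directly.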